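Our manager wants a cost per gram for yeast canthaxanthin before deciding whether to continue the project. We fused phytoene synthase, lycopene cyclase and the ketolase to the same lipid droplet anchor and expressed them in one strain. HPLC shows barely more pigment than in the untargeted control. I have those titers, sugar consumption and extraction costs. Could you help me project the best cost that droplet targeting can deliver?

Three of your enzymes share one droplet surface, where they may crowd each other out. Their titer could therefore understate what targeting can deliver and inflate your cost. First anchor just the enzyme with the most oil-loving substrate. The ketolase and cyclase are both candidates, so test each separately, pointing into the droplet and toward the cytosol. Pair only helpful fusions. Since reports disagree on whether sharing the surface lowers yield, measure each combination against your strongest single fusion. Then divide cost per liter by recovered grams per liter for the best strain.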